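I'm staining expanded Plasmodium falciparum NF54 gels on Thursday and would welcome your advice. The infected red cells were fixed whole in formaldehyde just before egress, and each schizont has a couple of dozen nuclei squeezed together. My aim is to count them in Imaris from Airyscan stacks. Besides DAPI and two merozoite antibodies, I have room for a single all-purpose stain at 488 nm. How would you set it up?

Stain with 10 µg/mL DyLight 488 NHS ester in PBS containing 3% BSA for 2.5 hours. Although albumin looks like an unwanted competitor, having it in the dye solution makes red cell, parasite and nuclear membranes stand out. Without it, even blocked gels chiefly display protein-dense organelles. In Imaris, make a DAPI-minus-NHS channel to help pull neighbouring nuclei apart, then build automatically thresholded surfaces and check them by eye. The benefit hasn't been quantified, so test each diluent on a scrap of the same gel and look for a border around every nucleus.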